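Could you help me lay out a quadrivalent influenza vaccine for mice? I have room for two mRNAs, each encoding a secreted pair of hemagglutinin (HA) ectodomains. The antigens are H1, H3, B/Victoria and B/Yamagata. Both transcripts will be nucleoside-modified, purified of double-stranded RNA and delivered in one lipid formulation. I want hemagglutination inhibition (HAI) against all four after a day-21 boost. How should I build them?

The familiar worry is that innate sensing will suppress translation, but your modified, purified RNA already addresses that.

What remains is that joining proteins in pairs forces one member of each pair to come second. The leader gets a fresh N-terminus when the signal peptide is cut off, while the follower starts out tethered. Some proteins tolerate this and others don't, and family resemblance is a poor guide to which.

For your four, the tidy choice would be an A chain and a B chain. That necessarily leaves one B HA in second place. In mice, B/Victoria HA behind another B HA gives poor HAI even after boosting, whereas influenza A HAs remain immunogenic downstream. You might blame the strain for a fault in the layout. B HA may need its own free N-terminus to fold and trimerize, but this hasn't been tested, and extending the rule from one Victoria strain to Yamagata is a precaution.

Give each B HA the first position on its own chain, directly after the signal peptide, and follow it with an A HA. You could pair Victoria with H3 and Yamagata with H1. Use whole ectodomains, joined by a foldon flanked by glycine-rich linkers, and default to a long linker, about 37 residues, after the foldon. Don't count on extra foldons or extra spacing to protect a downstream B HA, and add any later antigen at the C-terminus. Confirm that both chains are secreted at full length, then measure HAI against all four strains alongside mice given separately encoded HAs.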